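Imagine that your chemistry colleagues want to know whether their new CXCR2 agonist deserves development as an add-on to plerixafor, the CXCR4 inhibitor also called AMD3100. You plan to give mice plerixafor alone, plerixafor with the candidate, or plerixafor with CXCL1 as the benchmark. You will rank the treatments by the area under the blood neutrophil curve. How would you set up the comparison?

Give the plerixafor first, wait before giving either agonist, and rehearse that in a few animals. For the benchmark, use 5 mg/kg intraperitoneally, followed after 20 minutes by CXCL1 at 40 µg/kg intravenously.

You will be tempted to inject everything together, which makes for a tidy time zero. But plerixafor and CXCL1 given together rapidly kill mice, wild types included, and without a benchmark you can rank nothing. Spaced apart, they do no evident harm. Labs have had mixed experiences here, which is why you rehearse. Your candidate may or may not share the hazard, so give it the same delay and a cautious starting dose.

In the rehearsal, put each pair beside vehicle and each drug alone, using your intended routes. Stay with the mice throughout, with approved humane endpoints, and count neutrophils at baseline and hourly for three hours. Rework the dosing for any pair that makes mice ill. Take a pair into the full comparison when the animals remain well and it outperforms both of its components.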